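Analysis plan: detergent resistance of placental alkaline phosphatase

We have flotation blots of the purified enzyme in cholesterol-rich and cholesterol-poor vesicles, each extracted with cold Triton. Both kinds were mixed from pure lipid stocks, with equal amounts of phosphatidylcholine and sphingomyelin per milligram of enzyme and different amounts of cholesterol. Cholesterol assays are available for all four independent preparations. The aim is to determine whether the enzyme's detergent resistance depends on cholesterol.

Composition was set at mixing, so no lipid was extracted to create the difference. Attribution becomes difficult when cyclodextrin does the depleting, because it can also remove phosphatidylcholine and sphingolipids, and cholesterol add-back may mask their loss. Reports of this vary, so anyone using that reagent should check those lipids.

Here only cholesterol was varied, and the standard analysis applies. We will confirm cholesterol content, divide buoyant enzyme signal by the signal across all fractions, and compare vesicle types within each preparation. Consistently lower flotation from cholesterol-poor vesicles will support cholesterol dependence.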